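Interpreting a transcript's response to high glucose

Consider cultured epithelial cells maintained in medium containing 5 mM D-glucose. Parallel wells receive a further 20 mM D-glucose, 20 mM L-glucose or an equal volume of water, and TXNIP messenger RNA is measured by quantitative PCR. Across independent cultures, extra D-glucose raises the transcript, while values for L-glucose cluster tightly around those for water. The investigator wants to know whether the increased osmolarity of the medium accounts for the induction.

The standard comparison answers this question. Using normalized log expression, estimate the difference between the sugars and the difference between L-glucose and water, each with a confidence interval.

More would be required if both sugars had induced the transcript. Mirror-image sugars share their chemical reactivity, so a common response cannot be assigned to osmolarity without a control such as equimolar sorbitol. In these cultures, L-glucose raised osmolarity equally and left expression at baseline. The investigator can therefore conclude that osmolarity alone is an unlikely cause, and that induction probably requires metabolism or stereospecific recognition.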